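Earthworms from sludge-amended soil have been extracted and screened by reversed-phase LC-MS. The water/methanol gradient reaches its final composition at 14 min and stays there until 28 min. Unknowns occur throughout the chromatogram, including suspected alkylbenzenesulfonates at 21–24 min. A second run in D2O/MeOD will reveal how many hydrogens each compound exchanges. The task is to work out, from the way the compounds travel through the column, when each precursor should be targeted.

Target every late compound from about 12 min until after its normal retention time, and match peaks over that same interval. The reasoning runs as follows.

During a steep gradient, rapidly rising solvent strength largely determines when a compound emerges. A modest change in retention is soon overtaken, so about ±0.4 min is a reasonable starting window.

During the hold, solvent strength stays constant, and a retention difference can accumulate. This probably explains why long-tailed surfactants with a polar head can arrive up to about 10 min early in D2O/MeOD, although the mechanism is unproven. The direction comes from observation, and pKa arguments can get it wrong.

These surfactants gather as sharper peaks near the gradient's end, G, so look first from G to G + 3 min, here 14–17 min. Allowing a margin puts the opening at G − 2 min. Other late compounds do not move, so the closing must follow the original time.

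Evidence beyond anionic surfactants on one column type is lacking. Run late surfactant standards in both eluents before narrowing anything, and confirm pairs by accurate mass, fragments and homologue behaviour.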